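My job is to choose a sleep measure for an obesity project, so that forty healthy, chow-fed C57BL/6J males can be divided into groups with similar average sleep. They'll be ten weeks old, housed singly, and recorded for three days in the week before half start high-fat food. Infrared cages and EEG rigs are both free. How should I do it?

Cage mates tripping the beams would be the obvious concern, but each mouse lives alone. What makes me pause is using a shortcut proven in one population for a project about another, since that can make the two seem alike. Beam scoring can wipe out obese mice's extra sleep, and moving the cutoff between 20 and 50 seconds doesn't restore it.

That requires some animals to differ from those the shortcut suits, through obesity or a change of diet. During my recording, none will have tasted the new food. The future obese group is still just twenty lean mice.

I'll use the infrared cages, score at least 40 seconds without a break as sleep, rank the mice by daily total, and randomise within successive pairs.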